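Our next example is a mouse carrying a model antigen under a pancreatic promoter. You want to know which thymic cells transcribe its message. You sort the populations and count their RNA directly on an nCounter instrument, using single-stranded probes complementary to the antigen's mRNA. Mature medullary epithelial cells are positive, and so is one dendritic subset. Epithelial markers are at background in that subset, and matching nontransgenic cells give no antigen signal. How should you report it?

Writing off the dendritic signal as antisense would throw away evidence of real expression. That suspicion belongs to ordinary qPCR, where cDNA can come from either strand, and it may explain the broad Ova signal in RIP-mOVA thymus. Here, however, your probes bind the sense message directly, and no cDNA was made. So subtract background, normalize to housekeeping genes as usual, and report sense transcript in both populations. The epithelial markers already argue against carryover. If those dendritic cells later prove to present the antigen, they may have made it themselves.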